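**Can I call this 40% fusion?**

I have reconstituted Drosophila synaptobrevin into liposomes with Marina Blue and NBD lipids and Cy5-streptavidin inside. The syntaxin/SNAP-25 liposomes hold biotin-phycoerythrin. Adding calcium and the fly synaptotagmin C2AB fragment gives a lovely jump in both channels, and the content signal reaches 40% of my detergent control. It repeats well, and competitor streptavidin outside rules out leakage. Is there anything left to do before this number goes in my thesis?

**Best answer**

Yes, move the probes to the opposite liposomes and repeat it. With mammalian neuronal SNAREs and C2AB, your arrangement can give strong lipid and content signals that become much weaker when reversed. Repeats and competitor streptavidin won't show that. Dye transfer and repeated fusion by an active minority are possible, unproven causes. You will have to measure whether fly proteins behave likewise.

Prepare your current pair alongside a second pair, with both lipid dyes and Cy5-streptavidin in the syntaxin/SNAP-25 liposomes and biotin-phycoerythrin in the synaptobrevin ones. Load each content probe at 4 µM. Verify that corresponding batches match in size, lipid concentration, protein incorporation and probe spectra. Then run the pairs side by side, with and without calcium/C2AB, from independent preparations. Keep 5 µM unlabeled streptavidin outside, except for the content detergent control.

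Show both results. If they disagree by more than your preparations vary, neither number is the extent of fusion, and neither is their mean. If they agree, calibrate the signals before converting them to percent fusion.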